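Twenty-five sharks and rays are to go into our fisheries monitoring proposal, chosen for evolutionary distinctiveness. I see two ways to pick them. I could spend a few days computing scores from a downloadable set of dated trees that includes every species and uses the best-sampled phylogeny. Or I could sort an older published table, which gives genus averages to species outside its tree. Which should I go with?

A quick sort could give a ray a place on its relatives' scores while leaving out a more distinctive species. Genus averages are imputed values, and I can't treat them as equal to scores calculated from a tree. The calculated kind can survive incomplete sampling well, as in turtles and crocodilians. Genus or family means run around 40% high for randomly missing mammals, amphibians and squamates, whereas some other methods run low. Labs don't all find the same thing, so for sharks and rays this is a risk I have to test.

That means tagging each old score by origin, right down the table. On every complete tree, I'll divide each branch's length by its number of descendant species and add the shares from root to tip. Then I'll plot the medians against the old scores by tag, watching newly sequenced species especially. Movement confined to imputed species means reassessing them, while movement in both groups sends me to dating, sampling and taxonomy.

I'll spend the few days and rank by the new medians.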